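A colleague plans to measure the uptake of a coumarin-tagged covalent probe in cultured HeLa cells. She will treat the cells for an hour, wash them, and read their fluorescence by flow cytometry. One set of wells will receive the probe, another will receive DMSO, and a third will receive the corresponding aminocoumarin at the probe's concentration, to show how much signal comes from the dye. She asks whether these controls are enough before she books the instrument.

The usual dye-only control for a clicked probe is the leftover azide dye, and its flaw is that an azide need not be inert. At millimolar concentration, an azidocoumarin modifies a purified, reduced bacterial peroxiredoxin within an hour, with no copper or alkyne present. The products are assigned as an adduct lacking N₂ and a protein that has lost sulfur. Whether this also happens in cells is unknown, but signal from an azide control could be wrongly blamed on the dye.

Her third set of wells, however, receives the aminocoumarin. That compound has no azide, so the reaction cannot occur, and it gives no labeling in cells by flow cytometry. It is a sound control for the assay she has chosen, and she has no need to add a mass spectrometry check.

She should wash all three sets alike, keep the detector settings fixed, and compare the median fluorescence of live single cells. The DMSO wells give the autofluorescence, and the aminocoumarin wells give any contribution from retained dye. She can book the instrument and run the plan as written.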